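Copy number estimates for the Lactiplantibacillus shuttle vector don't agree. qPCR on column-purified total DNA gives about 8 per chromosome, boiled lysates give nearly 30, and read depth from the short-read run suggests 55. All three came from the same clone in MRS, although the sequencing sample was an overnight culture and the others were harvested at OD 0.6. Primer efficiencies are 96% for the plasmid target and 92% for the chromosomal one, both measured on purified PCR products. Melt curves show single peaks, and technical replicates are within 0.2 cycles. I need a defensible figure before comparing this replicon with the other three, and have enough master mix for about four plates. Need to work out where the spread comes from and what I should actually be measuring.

I should measure plasmid copies per chromosomal terminus at one growth phase, using thoroughly lysed cells and no column. None of my three figures is defensible yet.

- Extraction bias probably explains 8 versus 30. Boiling releases plasmid preferentially, while columns can recover the two unequally. Lysozyme plus mutanolysin, then SDS, proteinase K and phenol-chloroform, should minimise both problems.
- Supercoiling can make the column figure low because intact plasmid amplifies poorly. I'll linearise outside both amplicons.
- Growth phase could explain 55, as could library bias. I'll recalculate from median depths and run qPCR on any leftover sequencing DNA.
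- A chromosomal target near the origin lowers the ratio in growing cells, so I'll check its position.

Ignoring the efficiency difference gives roughly a 1.5-fold error over 20 cycles, but can't explain disagreement between preps.

Plate one will compare column, boiled and fully extracted DNA from one culture at OD 0.6 and overnight, cut and uncut, at two dilutions to reveal inhibition. My standard will be one linear molecule carrying both amplicons, fixing their ratio at 1:1.

Plates two and three will cover all four replicons at OD 0.6, with three independent cultures each and shared standards, leaving one for repeats. I'll report means and SDs with the method and growth phase. If dilutions still disagree, I'll send digested DNA for digital PCR.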